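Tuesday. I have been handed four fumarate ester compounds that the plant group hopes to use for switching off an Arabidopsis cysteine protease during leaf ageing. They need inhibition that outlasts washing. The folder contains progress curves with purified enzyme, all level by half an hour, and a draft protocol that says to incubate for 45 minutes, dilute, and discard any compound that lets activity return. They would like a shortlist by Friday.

I suspect the 45 minutes came from those curves, and they cannot justify it. They count all inhibited enzyme, including complexes that can still dissociate. Electrophiles this mild may need hours to make the inhibition permanent, so I could discard exactly what the group wants. Activity returning after 45 minutes would leave the mechanism undetermined.

What I really need is to see whether recovery shrinks with contact time. I'll set up 1-hour and 12-hour preincubations, with 100 nM protease and 500 nM compound.

Will this protease survive the night? I must check that first, along with compound stability. Even tolerable decay would masquerade as inactivation against fresh enzyme, so each duration gets a vehicle control aged alongside it. Each also gets E-64 as the irreversible reference and leupeptin as the reversible one.

For the readout, I'll dilute 100-fold into substrate at roughly five times Km and fit product in any curved trace to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. That gives me the starting rate vᵢ, the final rate vₛ and the recovery rate constant k. Then R = vₛ/v(aged control).

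Compounds with almost no recovery at either time go down as irreversible on that timescale. Those whose R sinks towards zero overnight are provisional slow inactivators. Only substantial, unchanged recovery earns "reversible over 12 hours". If R is partway down, I'll add times, estimating the wait from the slope of ln R against preincubation time on a first-order assumption. Twelve hours has little evidence behind it, and timing from another protease may not transfer.

I shouldn't trust low R alone, since a reversible compound might just leave very slowly. I'll inspect the traces for upward curvature and request native mass spectra after removing free compound, looking for adducts that withstand high collision energy. Until then, a slow bond-forming step is my inference, and incomplete binding could explain some early recovery. Every shortlist entry will carry its preincubation time.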